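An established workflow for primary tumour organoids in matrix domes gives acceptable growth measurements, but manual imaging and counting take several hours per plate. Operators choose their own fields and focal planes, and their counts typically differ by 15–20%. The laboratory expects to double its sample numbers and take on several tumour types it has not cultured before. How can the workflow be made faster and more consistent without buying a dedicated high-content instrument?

I'd automate acquisition on your existing microscope, then batch-analyse the images, since software alone won't remove operator bias in choosing fields.

- Plate 5–10 µL domes centrally, using a guide.
- Capture whole domes at 2–4×, with fixed lighting and z-steps of 50–100 µm. Without a motorised stage, borrow one or use fixed coordinates and heights.
- Make focus projections in Fiji, segment with ilastik or Cellpose, and report count and total area relative to day one.
- Validate on about 20 wells against consensus manual counts, aiming for under 10% variation between operators.

Recheck segmentation for each new tumour type, because dense or invasive growth can defeat a model trained on cysts. Scan a few whole wells weekly before settling on dome-only imaging, since adult pheochromocytoma, for example, can form organoids outside the dome. Keep raw images for retraining. If you only need endpoint viability, CellTiter-Glo 3D is quicker, though destructive.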